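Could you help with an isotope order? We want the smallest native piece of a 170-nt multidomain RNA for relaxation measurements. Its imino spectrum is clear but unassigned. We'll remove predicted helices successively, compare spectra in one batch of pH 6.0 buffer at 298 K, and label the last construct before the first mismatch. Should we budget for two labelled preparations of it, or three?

Most people would worry about solution conditions shifting the peaks, but your common buffer and temperature cover that. My concern is the stopping rule, which assumes that damage only accumulates as you cut. A partly dismantled structure can interfere with whatever lies beside it, and then a deeper cut repairs matters. In the protein beta-spectrin, deleting the first domain leaves binding to a partner barely detectable, while deleting one more helix makes it strong, probably by uncovering the site.

In your RNA, the interfering piece would be a strand whose partner you had unknowingly removed, since predicted helices can be wrong. It would probably pair somewhere new. You would stop there, and spend isotope replicating a larger molecule, with more crowded spectra, than you need.

Settle the construct with unlabelled material before counting preparations. A fold lost at one length can reappear at a shorter one. It can also depend on a terminal nucleotide or two that neither prediction nor probing flags, though we don't know how commonly. Remove 10, 20, 30 and 40 nt from both ends, checking for gained and lost imino peaks. Recombine those primers to make asymmetric fragments, going shorter than any that fail. Where neighbours bracket a change, fix one end and move the other a nucleotide at a time. Size your order for the shortest fragment with all core peaks and no new ones, once its imino NOESY overlays the full-length spectrum.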